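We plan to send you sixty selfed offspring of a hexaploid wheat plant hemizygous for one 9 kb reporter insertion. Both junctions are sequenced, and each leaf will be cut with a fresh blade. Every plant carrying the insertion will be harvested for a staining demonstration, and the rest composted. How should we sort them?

Carryover between leaves is the customary concern, but fresh blades take care of it.

Wheat also raises the question of related sequences giving indistinguishable bands, much as the separately made protein FRNK passes for a fragment of focal adhesion kinase on blots. Primers spanning an insertion site can look specific on wild type, then amplify another subgenome's copy in homozygotes, making them appear hemizygous. That could happen at your locus, but it matters only when one copy must be told from two. You will stain both kinds of plant.

We'll run a standard junction PCR, with one primer in the insert and one in adjacent DNA, alongside parental, wild-type and water controls. Keep every junction-positive plant, and expect about 45 with normal segregation.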